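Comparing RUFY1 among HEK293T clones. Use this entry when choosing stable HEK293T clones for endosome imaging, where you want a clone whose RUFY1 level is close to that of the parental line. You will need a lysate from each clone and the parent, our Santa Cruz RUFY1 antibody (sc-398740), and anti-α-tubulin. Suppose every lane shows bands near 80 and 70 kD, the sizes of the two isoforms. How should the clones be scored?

Most people would add the two bands, especially since the isoforms are about equally abundant in HEK293T. In HeLa lysates, however, this antibody's 70 kD band is non-specific and survives RUFY1 knockdown. Its behavior in HEK293T is untested, so leave that band out here too.

1. Run the clones beside the parent on one gel, so that they share a transfer and exposure.
2. Measure the 80 kD band alone. Constant background from the lower band would make an abnormal clone look closer to the parent.
3. Divide by α-tubulin to correct for loading, then by the parental ratio.
4. Only if you also need the short isoform, blot control and knockdown HEK293T lysates together, starting with 60 hours of an siRNA against both isoforms. Size cannot establish identity, so count both bands only if both disappear. If neither falls, troubleshoot the knockdown and antibody.
5. Record the step 3 scores as "long-isoform RUFY1," since they omit the short isoform, and choose the clone nearest to one.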